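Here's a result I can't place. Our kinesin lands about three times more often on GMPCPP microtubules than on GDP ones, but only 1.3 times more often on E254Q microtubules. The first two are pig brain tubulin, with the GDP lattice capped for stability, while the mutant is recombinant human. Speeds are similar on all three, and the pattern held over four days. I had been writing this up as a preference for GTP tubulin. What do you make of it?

Your data support a preference for the GMPCPP lattice, but not yet for GTP tubulin. The threefold difference compares pig with pig, whereas the 1.3-fold difference changes both nucleotide state and tubulin source. I see three explanations, the first two being likeliest:

1. The tubulin source is masking a preference. Brain tubulin has mixed isotypes and modified tails, including polyglutamylation, which increases binding of some kinesins. Recombinant tubulin largely lacks these modifications, so E254Q could be well above its own GDP baseline. Any uncleaved tag could matter too.
2. The motor recognizes lattice geometry. GMPCPP microtubules are strongly expanded, whereas pure E254Q is only slightly expanded despite holding GTP, so a motor that senses spacing could give your ranking. They also differ in twist and protofilament number. Neither is a perfect copy of a growing end.
3. The preparations bias the count. Bundling, labelling or attachment density can change the accessible surface reproducibly, so four consistent days would not exclude this.

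The deciding experiment is to make capped GDP and GMPCPP microtubules from wild-type recombinant human tubulin, with the same isotypes and tags as the mutant. If possible, also copolymerize 20% E254Q with 80% E254N, which is more expanded than pure E254Q and probably closer to the GTP cap. That ratio is for α1B/βIII, so tune it to your wild-type growth speed. Put them in one chamber with E254Q, distinguishably labelled, so that all see the same motor concentration. Count landings per micron per second on single filaments, exclude caps and seeds, and calculate ratios for each day.

If both the mixture and GMPCPP clearly beat human GDP, a preference for the GTP lattice holds up, and weaker landing on pure E254Q would suggest that expansion is the cue. If only GMPCPP does, the preference is probably specific to that lattice. If none does, the effect depends on isotype or modification. Similar speeds fit all of these, since landing and stepping can vary independently.

Without recombinant wild type, you could remove the tails from your three current preparations with subtilisin, although landings may fall sharply. For now, I'd write that the motor "lands preferentially on GMPCPP over GDP microtubules" and report E254Q alongside, with the source difference stated.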